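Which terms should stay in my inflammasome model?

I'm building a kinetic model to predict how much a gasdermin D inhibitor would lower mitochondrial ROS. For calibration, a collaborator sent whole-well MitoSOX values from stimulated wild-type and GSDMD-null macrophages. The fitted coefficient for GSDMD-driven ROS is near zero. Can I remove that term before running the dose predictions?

Keep it for now. Your fit may be absorbing cell loss: wild-type macrophages rupture, so greater output per cell can yield the same total.

Request measurements with and without 5 mM glycine, added an hour before stimulation and maintained through reading. It blocks bursting yet preserves the pore activity your term represents. Have your collaborator verify that it brings wild-type LDH release down to knockout levels, especially as the approach is only lightly validated. Then refit using the protected wells. If wild type now exceeds the knockout, dropping the term would understate the inhibitor's effect on ROS per cell.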